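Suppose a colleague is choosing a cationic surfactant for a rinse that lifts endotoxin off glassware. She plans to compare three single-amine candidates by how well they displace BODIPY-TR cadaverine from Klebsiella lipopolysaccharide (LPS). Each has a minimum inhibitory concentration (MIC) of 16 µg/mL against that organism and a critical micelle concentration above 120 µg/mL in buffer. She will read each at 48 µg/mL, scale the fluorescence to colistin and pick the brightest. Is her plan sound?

The signal arises when a compound pushes the probe off LPS and the probe brightens, but more compound does not always give more light. With monocationic α-hydrazido acid amphiphiles and E. coli LPS, fluorescence climbs until about the MIC and falls at two to three times it, even below the critical micelle concentration. The drop can be slight for one analogue and steep for the next, so a single high dose can put them in the wrong order. Whether her surfactants and LPS behave this way is unknown, which is reason to look before choosing.

She should titrate each candidate from 2 to 64 µg/mL, one eighth to four times its MIC, with and without LPS. A curve that rises or levels off over a flat LPS-free signal is usable throughout. If it falls only with LPS, she should work below the peak. If both signals fall, she needs lower doses or another binding assay.

If she cannot run that check, the first doses to try are 2, 4, 8 and 16 µg/mL. She should inspect all three curves and choose by comparing their rising portions at equal molar concentrations.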